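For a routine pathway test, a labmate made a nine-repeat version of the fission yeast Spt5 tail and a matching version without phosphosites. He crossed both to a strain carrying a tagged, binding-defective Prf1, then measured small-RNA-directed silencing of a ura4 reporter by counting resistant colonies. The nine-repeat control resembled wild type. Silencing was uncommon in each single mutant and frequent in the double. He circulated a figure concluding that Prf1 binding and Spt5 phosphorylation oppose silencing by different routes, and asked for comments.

The conclusion has to wait for a double mutant with the native eighteen repeats. His strain changes the site, the partner and the array length. Shortening can turn epistasis into strong synergy even if the short control looks normal and the site mutant alone behaves alike at both lengths. I recommend the following work, of which the first item matters most.

1. Synthesize an eighteen-repeat array with every phosphosite substituted, and integrate it at the endogenous locus.

2. Assay all eight combinations of long or short array, intact or substituted sites, and normal or mutant Prf1. The short, unsubstituted array with mutant Prf1 reveals whether truncation alone drives the interaction.

3. Analyze each length separately. For single-mutant frequencies a and b with negligible background, expect a + b − ab under independence and about max(a, b) under epistasis. Rare silencing makes these hard to separate, so report uncertainty across biological replicates.

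4. Assign the pathway from the native array. Epistasis there supports a shared route, especially alongside binding evidence. Synergy only at nine repeats means that length buffers the combined defect. Synergy at both lengths makes his model more plausible, although partial-function alleles in one pathway can also synergize.

5. Test the short array in a sensitized background, for example by examining pericentric heterochromatin in cells lacking RNA interference. This can expose effects hidden in healthy cells. Deleting the whole array is no substitute, since deletion and shortening can behave differently.

6. Score a second phenotype, such as cell separation. Combine tagged wild-type Prf1 with every array allele, because the tag itself can produce a defect that would be blamed on the binding mutation.

The evidence for this reversal comes from one protein pair with little replication, and its mechanism is unresolved. The full-length strains will show whether it affects his figure.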